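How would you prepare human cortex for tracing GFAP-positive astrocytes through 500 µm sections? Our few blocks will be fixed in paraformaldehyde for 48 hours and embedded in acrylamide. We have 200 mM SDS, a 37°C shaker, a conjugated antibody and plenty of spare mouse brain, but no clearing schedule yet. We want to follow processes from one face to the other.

Years in formalin are the usual concern with human brain, but your 48-hour fixation removes that worry.

The open question is how hard to drive a step whose benefit seems as though it should only grow. Such steps often have a peak, beyond which unwanted changes outweigh the gain. In Raman spectroscopy on silver particles, adding enough berberine to saturate the surface gives less signal than a moderate amount, possibly because the excess stops the particles from forming the clusters that amplify it.

Your dose is time in detergent. Clearing until the sections look perfect could spend scarce tissue on images in which processes seem to end as they go deeper.

For 500 µm mouse sections under these conditions, antibody labeling can be at its best within one to two days and shallower by three, probably owing to epitope damage. Other labs report mixed results, so treat that as a starting range. Prepare sections from three mice exactly like the human tissue, and clear for one, two or three days. Stain at 5 µg/mL for 18–24 hours and image identically. Pick the time that keeps background-corrected GFAP signal bright and above half its maximum furthest in. Before committing the blocks, confirm specificity and labeling through the centre of one fully stained human section.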